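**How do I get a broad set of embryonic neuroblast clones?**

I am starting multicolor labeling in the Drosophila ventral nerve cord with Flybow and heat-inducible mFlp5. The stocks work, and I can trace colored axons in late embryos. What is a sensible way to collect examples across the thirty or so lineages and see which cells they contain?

**Best answer:** Most people first try one very early heat shock, hoping every neuroblast will inherit a color from the neuroectoderm. That leaves roughly a fifth of lineages scarce, because recombination seems to occur after delamination and some neuroblasts delaminate late. Use two groups of embryos instead, shocking one at stages 5–8 and the other at stage 11. Take early lineages from the first. The explanation is indirect, so compare your groups' yields. Switching also often follows the first division, so consult dye-labeled lineages to see which first-born cells your clones omit.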